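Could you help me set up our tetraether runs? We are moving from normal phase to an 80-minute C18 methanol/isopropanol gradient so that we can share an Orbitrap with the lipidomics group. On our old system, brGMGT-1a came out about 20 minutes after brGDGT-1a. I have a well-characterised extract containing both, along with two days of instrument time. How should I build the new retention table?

Plan for the two compounds to nearly co-elute, with brGMGT-1a slightly later. Your 20-minute gap will not transfer. Nor should you assume that the order reverses, although it does for bridged isoprenoid tetraethers.

On the first day, inject your extract and mark brGDGT-1a at m/z 1022.010. Overlay m/z 1019.994 and look for a doublet trailing that mark by around 0.4 and 0.7 minutes, then survey the rest of the run. Hold extraction windows near 3 ppm to limit isotope interference between the overlapping compounds. Collect MS/MS across every candidate, because brGDGT-1b matches the target's mass exactly. It sheds a complete alkyl chain easily, whereas the bridged molecule resists doing so.

On the second day, compare the distribution with a normal-phase run of the same extract. Enter your measured offsets in the table, since mine derive from just one method and the splitting may vary. Set the integration limits around both confirmed maxima, and leave open which normal-phase isomers they represent.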